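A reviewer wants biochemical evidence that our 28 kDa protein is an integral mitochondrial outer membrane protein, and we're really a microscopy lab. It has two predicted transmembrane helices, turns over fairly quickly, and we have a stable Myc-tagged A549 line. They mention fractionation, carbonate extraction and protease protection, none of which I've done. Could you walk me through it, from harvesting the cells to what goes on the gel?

Make one fresh mitochondrial prep and split it between the assays, keeping everything cold.

1. Scrape four 15 cm dishes into PBS, pellet, and resuspend in 2 ml of 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EGTA with protease inhibitors.
2. Dounce until about 80% of cells stain with trypan blue. Clear twice at 800 g for five minutes, then spin at 10,000 g for ten. Save total and supernatant samples. Wash and resuspend without inhibitors.
3. Incubate 50 µg in fresh 0.1 M sodium carbonate, pH 11.5, for 30 minutes. Spin at 100,000 g for 30 minutes and TCA-precipitate the supernatant.
4. Incubate three 50 µg aliquots for 20 minutes with buffer, 50 µg/ml proteinase K, or protease plus 1% Triton. Stop with 2 mM PMSF and TCA-precipitate.
5. Heat in sample buffer at 70°C and load equal proportions on a 12% gel.

Myc should enrich with mitochondria, away from GAPDH and calnexin, and stay in the carbonate pellet with VDAC while HSP60 is released. Protease should remove TOMM20 but spare intermembrane space SMAC until Triton is added. An inward-facing Myc tag may leave a small protected fragment, so use a Tricine gel for those lanes.

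Given the turnover, finish in one day, and scale up before trying MG132, which can accumulate mislocalized protein.

If Myc looks mitochondrial by imaging but appears in the step 2 supernatant without VDAC, it could still be integral. The outer membrane protein MARCH5 can detach during fractionation, possibly extracted by the ATPase p97. Yours may not, so check by homogenizing with and without the p97 inhibitor NMS-873 (10 µM).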